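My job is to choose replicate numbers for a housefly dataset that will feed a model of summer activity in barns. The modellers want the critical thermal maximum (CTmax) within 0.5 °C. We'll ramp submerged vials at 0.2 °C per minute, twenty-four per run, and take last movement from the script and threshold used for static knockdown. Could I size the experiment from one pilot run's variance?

That calculation assumes that the errors average out, but I'm carrying a noise cutoff into conditions it wasn't set for. A last-detection rule can lose faint events or accept false ones, and whichever dominates shifts the whole mean. Replication won't remove that.

Static knockdown can score early, but I can't carry that direction over either. On a ramp, too high is likelier, probably because artifacts after coma outweigh missed twitches. That's known from just one rig, so I can't assume a size. Still, two and a half minutes' delay would use our entire allowance. A flicker shared across vials could also shrink the variance, so I'd book too few runs and hand over a precise-looking overestimate.

The pilot therefore has to establish the ramp's own bias first. I'll schedule a complete dead-fly ramp to set its threshold, followed by a live run scored both by script and by eye. I'll calculate the paired differences and check whether clustered endpoints coincide with an artifact or the recording's end. Only validated endpoints will go into the sample-size calculation.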